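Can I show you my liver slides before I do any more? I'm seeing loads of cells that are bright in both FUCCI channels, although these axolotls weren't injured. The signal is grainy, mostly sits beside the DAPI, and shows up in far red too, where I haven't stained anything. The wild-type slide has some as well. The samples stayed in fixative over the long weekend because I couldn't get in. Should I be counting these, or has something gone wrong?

Don't count those. They are almost certainly autofluorescence, because the FUCCI signal should be nuclear, and yours is grainy, outside the DAPI, and present in both an unstained channel and the wild type. Liver is rich in lipofuscin and pigment-laden macrophages, and the long fixation probably added background.

Your slides may well be usable:

- Image wild-type and FUCCI sections at identical settings, and set your thresholds from the wild type.
- Count only signal that fills a DAPI-defined nucleus, using the empty far red channel to mask the granules. Expect mostly G0/G1 nuclei in uninjured liver.
- If granules still interfere, treat a spare section with TrueBlack or 0.1% Sudan Black B in 70% ethanol for about 10 to 20 minutes. Both can dim the real signal, and Sudan Black adds far red background.
- If the nuclei are weak after that fixation, recover the signal with anti-GFP and anti-RFP antibodies, checking that they recognize your reporters. Spectral unmixing against the wild type is another fallback.

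For the next batch, fix small pieces in fresh 4% PFA overnight at 4°C, then wash into PBS, where they can safely wait over a weekend. Some granules will remain even with ideal fixation, so keep including a wild-type slide. A piece of gut from the same animal makes a handy positive control for cycling cells.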